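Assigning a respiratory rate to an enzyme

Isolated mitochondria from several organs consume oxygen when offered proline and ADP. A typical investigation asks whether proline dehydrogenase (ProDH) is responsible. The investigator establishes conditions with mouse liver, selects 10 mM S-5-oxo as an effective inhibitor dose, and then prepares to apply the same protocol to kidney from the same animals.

The change of organ is what catches an experienced eye. Sensitivity to S-5-oxo does not carry over from liver to kidney, whose proline-supported respiration continues almost unaltered at this concentration. An unchanged trace consequently cannot exclude ProDH. Although S-5-oxo is called a second-generation inhibitor, its predecessor, tetrahydro-2-furoic acid (THFA), is the one that acts in both tissues.

The investigation should therefore begin with THFA. For each organ, establish a baseline with 2 mM ADP and 5 mM proline as the sole substrate, then measure the rate at 2, 5 and 10 mM inhibitor. Substrate concentration must stay the same throughout, since extra proline weakens competitive inhibition. A graded decline points to ProDH. The assignment is strengthened if proline-induced membrane polarization is sensitive to THFA and myxothiazol but resistant to rotenone and atpenin A5.

The difference between organs is unexplained, and its evidence base is narrow. Less proline or longer exposure might uncover an S-5-oxo effect in kidney, a possibility best tested with liver running alongside.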